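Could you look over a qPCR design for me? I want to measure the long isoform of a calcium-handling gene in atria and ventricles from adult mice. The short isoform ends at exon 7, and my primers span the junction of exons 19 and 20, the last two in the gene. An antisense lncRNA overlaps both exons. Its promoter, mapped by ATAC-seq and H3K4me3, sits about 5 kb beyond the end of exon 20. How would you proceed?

I would keep your primers where they are. The deciding fact is the position of that promoter.

An antisense promoter raises a concern about shared exons when it lies inside the host gene, ahead of the exons being measured. At Trdn in mouse heart, a sense RNA begins beside such a promoter and splices onto the long isoform's 3′ exons, so primers there count both transcripts.

Your promoter lies past the final exon. Any sense RNA starting beside it would travel away from the gene and could not pick up exons 19 and 20. The antisense RNA does cross that region, but it does not carry the host's spliced junction.

The plan is therefore the ordinary one:

1. Treat the RNA with DNase, and include controls without reverse transcriptase and without template.
2. Check efficiency on a dilution series, and confirm a single product of the expected size.
3. Normalise to reference genes that are stable between the chambers.

Go ahead with the exon 19–20 pair as your long-isoform assay.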